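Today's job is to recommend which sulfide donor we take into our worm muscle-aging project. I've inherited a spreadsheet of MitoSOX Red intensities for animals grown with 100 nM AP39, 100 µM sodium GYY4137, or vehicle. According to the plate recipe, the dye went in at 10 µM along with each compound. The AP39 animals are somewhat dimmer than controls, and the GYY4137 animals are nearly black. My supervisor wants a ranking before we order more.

Nearly black makes me doubt that those worms received working dye. GYY4137 can quench MitoSOX when they share agar, so the apparent winner may only be the compound that interferes most. AP39 does not seem to do this at nanomolar doses, but the evidence on both is slight. I can't rank them yet.

First I'll reproduce the plate recipe with no worms, preparing each donor and its vehicle with and without dye. I'll run matching mixtures in buffer with xanthine and xanthine oxidase, since the unoxidized probe gives little light. For each donor I need (dye with donor − donor alone) / (dye with vehicle − vehicle alone). Anything below one beyond replicate scatter makes its spreadsheet column untrustworthy.

Then I'll pilot a fair comparison, with every group treated without dye, rinsed three times in M9, and stained on the same compound-free batch of plates. I'll keep staining short because effects may wear off. Before we order, I also want membrane potential measurements and agreement from a genetically encoded mitochondrial sensor.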